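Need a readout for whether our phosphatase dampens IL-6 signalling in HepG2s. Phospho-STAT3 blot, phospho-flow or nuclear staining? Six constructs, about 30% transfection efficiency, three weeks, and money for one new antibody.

I'd use phospho-flow. At 30% transfection, even complete inhibition would reduce a blot signal by only about a third, whereas flow lets you compare transfected and untransfected cells in one tube. Buy an Alexa Fluor 647 conjugated anti-STAT3 pY705, such as clone 4/P-STAT3.

1. If your constructs aren't fluorescent, co-transfect GFP at one fifth of the total DNA. Include empty vector and, ideally, a catalytically dead mutant.
2. At 24 to 48 hours, serum starve for four hours.
3. Detach with Accutase, disperse well because HepG2s clump, and rest for 30 minutes at 37°C.
4. Stimulate with IL-6 for 15 to 30 minutes, keeping unstimulated controls.
5. Fix immediately in 2 to 4% formaldehyde for 10 minutes, then permeabilise in ice-cold 90% methanol for 30 minutes.
6. Wash, stain for an hour, filter, and compare median phospho-STAT3 across GFP negative, low and high cells.

Spend week one titrating IL-6 (1 to 50 ng/ml) and checking that GFP remains detectable after methanol. Choose a submaximal dose, then run three independent experiments, including a 60 minute point to catch faster signal decay.

Nuclear phospho-STAT3 staining is better if the cells won't dissociate or you have easier access to automated imaging. A blot becomes worthwhile only if you can sort or select the transfected cells.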